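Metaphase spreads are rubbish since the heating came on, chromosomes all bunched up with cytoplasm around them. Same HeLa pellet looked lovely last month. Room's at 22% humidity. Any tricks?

The dry air is almost certainly the cause. At 22% humidity, the fixative evaporates before the cells have time to flatten, leaving the chromosomes trapped in cytoplasm. You want about 45 to 55% at 20 to 25°C where the slides dry. Since this pellet spread well before, the hypotonic treatment was fine.

I'd do this next:

- Wash the pellet twice in freshly made, cold 3:1 methanol to glacial acetic acid, spinning at about 200 g for 5 to 8 minutes. Fixative deteriorates in storage, which could be contributing after a month.
- Resuspend until just faintly milky, because crowded cells spread poorly.
- Line a lidded box with warm, wet paper towels, add two pipettes as a slide rack, and give it 10 minutes to humidify. Put your hygrometer inside and adjust the lid to get near 50%.
- Dip a clean slide in distilled water, drain it to a thin film, and drop on 10 to 20 µL from a few centimetres up. Extra height adds little.
- Lay it in the box immediately, away from vents and hood airflow. Aim for drying in roughly 45 to 90 seconds.

Check one slide under phase contrast before making the rest. If the chromosomes are still bunched, hold the next slide over a hot water bath for a few seconds just after dropping, or add a drop of fresh fixative as the surface turns grainy. If they scatter or go missing, you've overshot, so open the lid a bit more.

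For stubborn cytoplasm, try a small aliquot in 2:1 methanol to acetic acid, which dries more slowly and softens the cells. If that fails too, drop a fresh harvest alongside to see whether the old pellet has deteriorated, and store pellets tightly capped at -20°C in plenty of fixative.

Once a slide looks good, make the whole batch in that session and note the humidity and drying time for the rest of the winter.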